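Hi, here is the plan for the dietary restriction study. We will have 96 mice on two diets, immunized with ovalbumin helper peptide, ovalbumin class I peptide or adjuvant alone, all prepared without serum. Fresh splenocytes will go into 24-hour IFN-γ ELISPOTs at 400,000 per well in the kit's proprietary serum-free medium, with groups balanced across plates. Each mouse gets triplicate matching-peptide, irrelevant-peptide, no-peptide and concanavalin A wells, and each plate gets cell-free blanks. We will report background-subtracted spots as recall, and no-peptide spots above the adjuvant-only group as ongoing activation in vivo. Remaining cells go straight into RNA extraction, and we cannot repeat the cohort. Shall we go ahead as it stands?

A spot records a cell that secreted IFN-γ during the 24 hours on the plate. In a no-peptide well, that cell may have been activated in the mouse, or it may have met a stimulus in the well. The claim of ongoing activation depends on separating the two.

Reagent artifacts will show in the cell-free blanks, unresponsive samples in the concanavalin A wells, and plate effects are balanced. Nonspecific stimulation should largely appear in adjuvant-only mice too. Priming against serum proteins is excluded by the serum-free immunizations.

Antigen in the medium is harder to dismiss. Serum-free media commonly contain purified proteins or hydrolysates, and this formulation is undisclosed. Any egg-derived material carrying the ovalbumin epitopes would restimulate cells from peptide-immunized mice while leaving adjuvant-only cells and blanks quiet. That is exactly the pattern to be reported as activation in vivo. Irrelevant-peptide wells contain the same medium and would simply agree. Background subtraction would then remove real recall spots, and a dietary effect on memory could be misread as an effect on ongoing activation.

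The presence of such material is a guess, and most media probably lack it. However, nothing in the design excludes it, and one of the two endpoints rests on its absence. Bulk spleen RNA would be unlikely to settle the behavior of a few rare T cells, and with the remaining cells lysed and no second cohort, there could be no retest. By comparison, another triplicate costs only 1.2 million cells per mouse, which even a spleen shrunken by dietary restriction should supply.

The plan thus carries a small but irreversible risk of mistaking recall for ongoing activation. It should go ahead with one addition: before RNA extraction, plate no-peptide triplicates from each mouse in a second medium of fully disclosed, ovalbumin-free composition, and interpret the excess as originating in vivo only if it appears in both media.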